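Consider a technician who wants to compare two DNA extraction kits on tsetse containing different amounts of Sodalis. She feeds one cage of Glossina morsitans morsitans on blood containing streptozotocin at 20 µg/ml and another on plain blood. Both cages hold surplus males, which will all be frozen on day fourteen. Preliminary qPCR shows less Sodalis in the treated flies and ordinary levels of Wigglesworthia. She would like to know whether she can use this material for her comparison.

That concentration would matter a great deal if she wanted offspring from treated females. At 2.5–20 µg/ml, streptozotocin causes ovarian atrophy, and larval deposition ends after one cycle even with Wigglesworthia at its usual density. Someone founding a Sodalis-free line therefore feeds 0.5 µg/ml continuously and follows reproduction into at least the second cycle.

But look at what is in her cages. These are males destined for the freezer. There are no ovaries to damage, and nothing depends on another generation. Drug toxicity could still confound an experiment on their behaviour or lifespan, but she is asking only how well two kits recover DNA from the same material.

So she should go ahead. She homogenises each sample, splits it equally between the kits, and includes extraction blanks. She measures a single-copy Sodalis gene and a single-copy host gene, runs a dilution to check for inhibition, and compares the copies recovered within each pair. Her treatment has supplied the range of bacterial loads she wanted, and she has no reason to change it.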